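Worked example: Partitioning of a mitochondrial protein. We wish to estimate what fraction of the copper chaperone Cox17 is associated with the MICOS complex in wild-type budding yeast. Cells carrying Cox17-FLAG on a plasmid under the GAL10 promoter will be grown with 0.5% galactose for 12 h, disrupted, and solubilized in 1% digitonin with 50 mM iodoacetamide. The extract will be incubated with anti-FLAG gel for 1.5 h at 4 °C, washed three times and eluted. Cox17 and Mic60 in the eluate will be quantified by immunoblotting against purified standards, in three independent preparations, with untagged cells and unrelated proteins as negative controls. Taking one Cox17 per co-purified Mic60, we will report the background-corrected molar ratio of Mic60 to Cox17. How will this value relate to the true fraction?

Let's imagine that we finish with three agreeing preparations, clean negative controls and the wrong number. Working backwards, the standards tell us what reached the eluate, and the controls tell us that Mic60 came down through the bait. Neither tells us whether the starting cells resembled wild type.

That takes us to the promoter. Our denominator is all the captured Cox17-FLAG, made for twelve hours from a strong promoter on a plasmid, while MICOS stays at its native level. Much of the excess will be free, and some may never enter mitochondria. As a rough illustration, suppose that 20 of 100 native molecules are bound. If we make 2,000 and binding rises to 60, we measure 3% when the truth is 20%. Any remaining untagged Cox17 also competes for those sites.

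Could overproduction instead drive an association that normally hardly exists? It could raise the number of complexes, but to inflate our fraction, binding would have to grow faster than total Cox17. Simple binding to a limited partner gives a constant or falling fraction as we add bait. We would need something unusual, such as cooperative assembly or aggregation, so this is unlikely to set the direction.

We also dilute the complex in detergent, incubate it for ninety minutes and wash it three times. Any Mic60 that lets go is lost while the bait stays on the gel. Iodoacetamide limits disulfide scrambling but does not hold noncovalent partners together. We cannot size this loss without measuring it, but it pushes the ratio down too.

So, with the stated one-to-one stoichiometry, we expect a substantial underestimate of the wild-type fraction, plausibly by tenfold or more as a rough guess, mainly because excess bait swells the denominator. We should tag COX17 at its own locus, confirm normal abundance and function, and compare recovery with shorter handling or crosslinking before lysis.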